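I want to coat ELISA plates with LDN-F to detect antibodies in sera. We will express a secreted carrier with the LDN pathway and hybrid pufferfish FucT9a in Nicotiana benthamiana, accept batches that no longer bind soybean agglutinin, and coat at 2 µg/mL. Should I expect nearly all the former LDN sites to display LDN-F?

Your acceptance test pools everything that fails to bind, and a pooled quantity overstates any single contributor. Microscopists face this with fluorescent voltage sensors, where glow from internal compartments, probably acidic ones, gets counted as light from the cell surface.

Here the extra contributors are antennae missing GalNAc altogether. FucT9a gives substantial fucosylated terminal GlcNAc and only limited LDN-F, so expect less antigen than the lectin implies. Weakly positive sera could read negative.

Use schistosome FucTD or FucTE, which also suppress binding but make mostly LDN-F. Before coating, blot with anti-LDN-F beside a control without added fucosyltransferase. Then measure composition by mass spectrometry of PNGase A-released glycans, digesting away unfucosylated antennae and checking for a survivor 203 Da below LDN-F.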